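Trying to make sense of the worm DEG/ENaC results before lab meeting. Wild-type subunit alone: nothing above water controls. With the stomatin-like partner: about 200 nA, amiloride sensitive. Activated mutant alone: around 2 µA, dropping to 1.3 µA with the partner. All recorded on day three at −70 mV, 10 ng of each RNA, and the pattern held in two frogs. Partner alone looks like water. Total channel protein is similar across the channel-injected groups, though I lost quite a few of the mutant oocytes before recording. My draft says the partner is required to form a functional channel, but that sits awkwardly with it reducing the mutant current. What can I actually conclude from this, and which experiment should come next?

You can conclude that the partner promotes detectable wild-type current, but the mutant forms functional channels without it. I'd write, "The partner was required for detectable wild-type current under these conditions." Similar total protein leaves both gating and surface delivery open.

Don't call the mutant decrease inhibition yet. My first suspicion is sodium loading, which reduces driving force and kills the highest expressers. A partner that increases activity could therefore leave you recording smaller currents. Competition for translation is less likely given the similar protein levels, though a real effect on mutant gating or trafficking remains possible.

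Next, repeat the mutant with and without partner, incubating in low-sodium NMDG medium with 100 µM amiloride from injection onward. Record on days two and three in normal sodium after washout, and count deaths in each group. Run voltage ramps with and without amiloride, then compare reversal potentials and slope conductances. If cells still die, reduce mutant RNA to 1 or 2 ng.

If the decrease disappears or reverses, toxicity was the likely explanation. If conductance stays lower with matched reversal potentials and survival, use surface biotinylation to distinguish fewer channels from less active ones.

Before lab meeting, check any ramps you already have. A less positive reversal potential with the partner would support sodium loading.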